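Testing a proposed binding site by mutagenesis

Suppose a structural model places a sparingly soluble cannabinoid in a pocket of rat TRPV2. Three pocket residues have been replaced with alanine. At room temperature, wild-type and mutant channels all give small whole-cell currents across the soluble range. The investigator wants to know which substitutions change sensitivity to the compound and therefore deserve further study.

This inference requires steady-state curves, since a mutant that merely responds slowly can appear less sensitive. Sensitization enlarges currents but may leave them unfinished at room temperature. Therefore, ramp each cell once to about 60 °C without agonist, then collect the entire series at 42 °C, awaiting every plateau. Subtract the primed baseline before comparing apparent EC50 values.

Experience with this procedure is narrow, and mutations can alter heat sensitivity. For each construct, check the heat threshold, the standing current at 42 °C and whether the curve levels off.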